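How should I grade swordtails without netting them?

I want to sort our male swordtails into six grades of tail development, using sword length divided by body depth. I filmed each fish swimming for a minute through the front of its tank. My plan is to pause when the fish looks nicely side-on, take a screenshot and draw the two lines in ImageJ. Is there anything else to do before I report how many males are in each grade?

Those screenshots will probably put too many males in the low grades. A fish can look side-on while its sword angles away from you. The sword's image shrinks by the cosine of that angle while body depth hardly changes, so at 20 degrees a true ratio of 1.50 reads about 1.41. Turning either way shortens it, so adding fish won't cancel the error.

The main fix is to keep looking after you find a nice frame. Scrub back and forth through several passes, and measure where the fish is upright and the sword is straight and squarest to the camera's line of sight.

I can't say how many grades this will change in your tanks. To find out, grade a random subset from both your first acceptable pause and your best frame. For each original grade, give the share that moved and the average signed move, bootstrapping over fish for an interval. Combine grades that prove unstable. Wherever only a screenshot survives, use coarse grades and say that sword length is probably underestimated.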